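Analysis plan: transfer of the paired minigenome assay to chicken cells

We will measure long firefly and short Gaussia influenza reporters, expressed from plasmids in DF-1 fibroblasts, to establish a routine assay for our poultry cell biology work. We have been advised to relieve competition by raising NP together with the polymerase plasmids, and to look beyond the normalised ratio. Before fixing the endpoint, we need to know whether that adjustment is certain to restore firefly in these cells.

It is not certain in chicken cells. In HEK 293T cells with WSN NP-flanked reporters, raising all four plasmids increases firefly, although not necessarily to full recovery. Raising polymerase alone there lowers raw expression, especially firefly, while making the ratio more balanced.

We will therefore compare baseline, extra polymerase, and extra polymerase plus NP at equal total DNA, with reporters separate and combined. The primary endpoint will be raw firefly in combined wells. We expect the joint increase to do best, and will adopt whichever condition scores highest on that endpoint.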